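If a reporter loses a third of its protein after prime editing, it is tempting to declare a third of its copies edited. However, just bringing the editor's DNA-nicking enzyme to the gene can lower protein, by an unknown route. A guide that targets nothing cannot show this.

Lipid disks that carry growth signals to blood progenitors mislead similarly. Even unloaded, they raise cell counts, and nobody knows why. Against buffer alone, the cargo collects the credit. In each case, the baseline lacks the delivery as well as the activity.

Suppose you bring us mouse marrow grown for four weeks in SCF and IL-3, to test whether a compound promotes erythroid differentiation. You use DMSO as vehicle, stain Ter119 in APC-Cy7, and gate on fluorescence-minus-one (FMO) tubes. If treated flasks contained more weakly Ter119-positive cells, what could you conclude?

Your staining baseline omits the whole probe, and such a baseline cannot separate recognition from effects common to all similar molecules. Any antibody may stick, just as any loaded or empty disk may stimulate. Mast cells dominate cultures this old and bind antibodies nonspecifically, producing a broad, dim population beyond the FMO gate. A compound that merely favoured mast cells could therefore look erythropoietic.

Before claiming differentiation, bring us a tube for each treatment containing the full panel, with anti-Ter119 replaced by a control of identical isotype, fluorochrome and concentration. Include FcεRIα to identify mast cells. Incubate samples and controls with titrated heparin alongside Fc block to suppress the sticking. We will draw the boundary above the isotype's dim population and confirm that erythroid cells in fresh marrow still clear it.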